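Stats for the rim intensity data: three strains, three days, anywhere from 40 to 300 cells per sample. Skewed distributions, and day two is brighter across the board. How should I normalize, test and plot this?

I'd log-transform the intensities, reduce each sample to one number, and analyze those nine values with day as a blocking factor. Your n is three per strain, since cells from one culture aren't independent replicates.

Subtract background first, then take log2 of each cell's rim intensity and average within each strain and day. If some cells are at or below zero, take each sample's median and log that instead of dropping them. The unequal counts matter little, because 40 cells usually pin down a sample's center well relative to the variation between days.

Fit a two-way ANOVA with strain and day and no interaction, which in R is aov(value ~ strain + factor(day)). A uniform fold increase becomes a constant offset on the log scale, so the day term handles day two without separate normalization. Follow with Dunnett's test for comparisons against your control, or Tukey's if all three pairs matter, and back-transform to fold changes with 95% confidence intervals. A mixed model on individual cells is useful if you need covariates such as cell size, but it must include a random effect for each sample.

For the figure, make a SuperPlot, with faint individual cells on a log axis and the three sample summaries overlaid as large points, colored by day and joined across strains. To remove the brightness shift for display, subtract each day's average of the three log summaries. That preserves the control's scatter, which setting it to one every day would hide.

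Before running anything, check day two for saturated pixels, since clipping compresses differences and normalization can't repair it. Look at the histograms too, because if a strain splits into two populations, the fraction of cells with a rim may be the better readout. With three days, only large or consistent effects will be clear, so treat a wide interval as inconclusive and put any further effort into more days rather than more cells.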